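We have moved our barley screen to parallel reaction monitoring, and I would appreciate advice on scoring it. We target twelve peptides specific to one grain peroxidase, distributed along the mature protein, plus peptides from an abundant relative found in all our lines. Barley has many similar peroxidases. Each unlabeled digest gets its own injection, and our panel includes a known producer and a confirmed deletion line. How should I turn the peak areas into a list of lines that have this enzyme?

Start by comparing your two reference lines peptide by peptide. Even the deletion line may give several accepted peaks, in which case two detections would overcall presence and requiring none would miss true negatives.

Count the residues covered by target-specific peptides detected anywhere in the panel. Express each line's covered residues as a percentage of that total. Then plot this against its mean peak area, always using the same non-overlapping peptides across the protein.

Separate the clusters where you see a gap. Producers should show strong peaks almost throughout, whereas weak, scattered peaks mean probable absence. Leave ambiguous lines unscored, and report abundance if no gap appears. Wherever the abundant relative also falls, suspect the injection or loading.

Support for this approach is limited and comes from shotgun data, so test representative calls by sequencing or with a specific antibody.

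Keep the injections separate. Mixing lines with tandem mass tags can give nonproducers nearly full coverage, so you would instead need intensity comparisons with known negatives in that batch, backed by independent evidence.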